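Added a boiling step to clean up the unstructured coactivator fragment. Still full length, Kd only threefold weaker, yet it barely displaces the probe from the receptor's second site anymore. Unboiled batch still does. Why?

Most likely, boiling disrupted local structure that positions the second motif while the first is bound. Even an apparently unstructured fragment can have some, and cooling may not restore it. The Kd mainly reports the stronger contact, so it can hide that loss. This is hard to confirm directly, so also consider these causes:

- Deamidation or aspartate isomerization adds 1 Da or nothing, so the protein looks intact. Peptide mapping or an isoaspartate assay can detect it, but you'd need a fresh prep.
- Soluble aggregates could bury that segment. Compare batches by size exclusion and test the monomer peak.
- Oxidation could spoil the motif. Try 10 mM DTT for disulfides, and look for +16 Da from methionine.

Boil an aliquot of the good batch and compare at matched concentrations. If it survives, suspect heating in lysate or another prep difference. The simplest fix is cold ion exchange and size exclusion instead of boiling, avoiding urea and guanidine too, and checking each batch by second-site displacement.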